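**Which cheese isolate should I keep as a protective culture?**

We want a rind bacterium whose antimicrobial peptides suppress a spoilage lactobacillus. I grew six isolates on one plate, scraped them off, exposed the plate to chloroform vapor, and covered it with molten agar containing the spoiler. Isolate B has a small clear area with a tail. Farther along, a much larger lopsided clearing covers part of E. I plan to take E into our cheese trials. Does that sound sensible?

**Best answer:** Choosing E now could put an inactive strain into your cheese and the useful one into the bin. Peptides that soak into agar poorly may be washed across its surface during pouring, so B could have caused both its tail and the clearing over E. Treat E as unresolved.

Above all, give each of the six isolates its own plate, and process an uninoculated plate too. Circle the growth before scraping, pour gently from a marked point, and pour duplicates from another side. Examine the entire lawn, noting cleared circles, tails, and outlying patches separately.

Keep whichever isolates inhibit repeatedly when alone, however much the outline changes. Tails that follow your pouring direction point to displacement, while comparable holes in the uninoculated plate point to a bad overlay. Evidence for this effect is thin and comes from Bacteroides peptides, so those duplicates are your check that it applies here.

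To rank the keepers, titrate their peptide preparations in broth with a matched solvent control, since acid alone can inhibit. Ragged area can exaggerate strength.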